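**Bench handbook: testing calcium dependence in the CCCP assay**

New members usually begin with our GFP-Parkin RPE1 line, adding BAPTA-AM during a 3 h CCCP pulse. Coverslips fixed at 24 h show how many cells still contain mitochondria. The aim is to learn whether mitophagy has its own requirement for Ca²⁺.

1. Compare vehicle with 2.5, 5 and 10 µM chelator, because the customary 10 µM can preserve mitochondria simply by halting general autophagy.
2. Run each with and without CCCP, adding bafilomycin A1 (200 nM, 2 h) to half the wells to reveal turnover.
3. Blot LC3-II and normalize for loading. Subtract the bafilomycin-free value from its treated partner, since that difference measures flux.
4. Score clearance only where flux resembles vehicle, so retention is interpretable. Expect 5 µM to suit, but verify it, as evidence is limited.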